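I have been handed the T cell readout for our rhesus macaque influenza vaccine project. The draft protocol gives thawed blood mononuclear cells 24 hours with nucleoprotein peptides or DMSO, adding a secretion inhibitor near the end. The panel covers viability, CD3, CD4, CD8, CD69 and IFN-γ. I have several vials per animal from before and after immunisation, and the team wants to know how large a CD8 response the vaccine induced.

The full day in culture worries me. In human samples, that is long enough for IFN-γ from peptide-specific cells to switch on mucosal-associated invariant T (MAIT), γδ and NK cells, which can end up outnumbering the real responders. My DMSO wells lack the initiating response, so subtracting them would leave this signal intact. It could even rise after immunisation and pass for memory. CD69 is no help, as bystanders also raise it.

Most human MAIT cells carry CD8, so I expect my main endpoint to be the most exposed. If they form a fraction f of that gate, I would measure (1 − f) × conventional response + f × MAIT response, with f differing between animals.

I will revise the protocol as follows.

1. I will stimulate for about eight hours. If scheduling forces longer, the exclusions become essential.
2. I will select live, single CD3+ lymphocytes, leaving NK cells behind.
3. I will remove TCRγδ+ cells, using an antibody validated in rhesus.
4. I will remove MAIT cells with a species-matched MR1/5-OP-RU tetramer. Vα7.2 with high CD161 is an alternative if validated, but either marker alone catches conventional cells. Removing the rarer invariant NKT cells is optional.
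5. Only then will I gate CD4, CD8 and IFN-γ, divide by each conventional parent count, and subtract the identically gated DMSO value.

The evidence comes from human spike responses, so I cannot assume the same size or timing in macaques. I will pilot eight against 24 hours in several animals, backgate IFN-γ+ events by lineage, and calculate results with and without exclusions. MAIT frequency should match between peptide and control wells, since a drop could mean cells are losing markers and escaping exclusion.

If doubts persist, I will add a cross-reactive blocking anti-CD119 antibody at 10 μg/ml before the peptides, alongside an isotype control. Blocking this IFN-γ receptor should reduce bystander output while sparing conventional responses.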